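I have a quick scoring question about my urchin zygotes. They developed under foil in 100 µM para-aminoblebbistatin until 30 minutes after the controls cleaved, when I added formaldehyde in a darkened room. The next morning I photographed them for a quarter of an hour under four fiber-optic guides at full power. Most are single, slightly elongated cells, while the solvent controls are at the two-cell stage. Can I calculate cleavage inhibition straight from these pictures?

Yes, you can score them as they are. Intense white light can restart cleavage in living embryos blocked with this drug, but yours were fixed before they reached the lamps, so the photographs show their state at fixation.

For each group, divide the number of completely cleaved embryos by the number of fertilized embryos scored. Percent inhibition is 100 × (1 − treated fraction / control fraction). Count the elongated single cells as undivided, since that shape is normal during arrest, and state the fixation time with your result.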